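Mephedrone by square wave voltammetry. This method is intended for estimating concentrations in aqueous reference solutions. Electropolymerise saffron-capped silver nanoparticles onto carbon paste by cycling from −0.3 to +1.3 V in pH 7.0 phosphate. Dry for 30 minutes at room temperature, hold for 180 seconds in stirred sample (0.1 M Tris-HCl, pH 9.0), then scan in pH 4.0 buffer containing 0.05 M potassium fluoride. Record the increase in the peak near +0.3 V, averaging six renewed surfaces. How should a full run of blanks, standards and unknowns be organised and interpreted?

Silver can tarnish in air, but little change is expected in 30 minutes, and every surface dries for the same time, so any small effect is shared by standards and unknowns. Stagger preparation to keep that interval constant.

Take blanks, at least five standards and unknowns through identical accumulation and scanning steps, in mixed order, with six fresh surfaces each and periodic check standards. Subtract the mean blank peak and plot the increase against concentration. Estimate the detection limit as three blank standard deviations divided by the slope. Dilute and repeat samples above the linear range. Read each unknown from the calibration line, correct for dilution, and report its concentration with a confidence interval.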